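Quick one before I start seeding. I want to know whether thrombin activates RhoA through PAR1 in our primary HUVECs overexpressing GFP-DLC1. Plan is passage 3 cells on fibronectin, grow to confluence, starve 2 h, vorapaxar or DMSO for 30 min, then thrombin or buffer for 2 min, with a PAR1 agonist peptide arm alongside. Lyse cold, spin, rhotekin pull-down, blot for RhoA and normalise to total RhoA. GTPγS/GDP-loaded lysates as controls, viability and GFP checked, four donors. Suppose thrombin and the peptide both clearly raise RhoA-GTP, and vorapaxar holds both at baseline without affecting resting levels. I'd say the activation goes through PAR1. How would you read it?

My first thought is about GFP-DLC1, because it is a RhoGAP and could both suppress RhoA in the cells and keep driving GTP hydrolysis after lysis. That would tend to erase a response, though. Here the lysis is cold, every arm carries the same construct, and both agonists give a clear rise. DLC1 may affect the size of the signal, but I cannot see it creating this pattern.

Thrombin also cleaves proteins other than PAR1, and some PAR1 peptides, notably SFLLRN, activate PAR2, which HUVECs express. The peptide shows that proteolysis is unnecessary, however, and vorapaxar abolishes both responses. If another receptor were independently driving much of the activation, I would expect a residual signal.

Could vorapaxar simply be harming the cells or suppressing RhoA generally? Viability is checked and resting RhoA-GTP is unchanged. A low baseline could hide some suppression, but a selective antagonist blocking two different ways of activating its own receptor is much the simpler explanation. Thirty minutes is a reasonable preincubation, and its slow dissociation suits a two-minute challenge. The DMSO arm covers the solvent.

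Fibronectin, confluence and starvation all influence resting RhoA, and adding liquid can disturb endothelial cells mechanically. These are shared across arms, including the buffer control. The nucleotide-loaded lysates show that the rhotekin beads distinguish active from inactive RhoA, and normalising to total RhoA covers differences in input.

I would read it as you do and go ahead as planned. With that result across four donors, I would be confident that thrombin's early activation of RhoA goes through PAR1 in these GFP-DLC1-expressing HUVECs, with little risk that the handling explains it. That reading makes no claim about what DLC1 itself contributes, which your question does not require.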